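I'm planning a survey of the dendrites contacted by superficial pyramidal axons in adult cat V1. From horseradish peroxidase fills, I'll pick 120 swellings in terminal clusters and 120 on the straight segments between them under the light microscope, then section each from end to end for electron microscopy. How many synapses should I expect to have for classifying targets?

The familiar fear is missing a contact outside the plane of section, but complete series take care of that. Your yield depends more on the picking, which goes by external form. Things that look alike outside can differ inside, so some selections will be the wrong thing. In one mouse strain, healthy inner hair cells of the ear develop an unexplained bulge that passes for disease until someone examines the interior.

Likewise, an axonal bulge needn't be a terminal, and budgeting for 240 synapses would leave you short of targets.

For your cells, the shortfall is known to fall on the linking segments, where only about half of the swellings are synaptic and the others show mitochondria without vesicles. Use a yield of about 1 in clusters and 0.55 on links. Expect close to 120 synapses from the first group and around 66 from the second, or 48–84 for yields of 0.4–0.7. If you need equal groups, pick about 220 linking swellings, covering all sizes and several cells.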